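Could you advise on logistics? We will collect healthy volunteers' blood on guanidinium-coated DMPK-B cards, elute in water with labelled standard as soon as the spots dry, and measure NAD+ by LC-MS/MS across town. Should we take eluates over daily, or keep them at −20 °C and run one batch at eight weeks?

Loss of NAD+ on the card is no concern when you elute so promptly. Holding an extract for weeks does raise a question, since material that remains biologically active changes as it waits, just as white cells in chilled cattle blood begin dying within hours. With untreated cards, NAD+ in frozen water eluates can reach two or more times its starting level, so a high result cannot rule out deficiency.

That rise probably needs blood enzymes to survive on the card. Your coating is a protein denaturant, and water eluates from those cards hold their NAD+ level for about ten weeks at −20 °C. Your eight weeks fall within that, so daily trips would gain you nothing. Freeze the eluates as they are and run the single batch.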